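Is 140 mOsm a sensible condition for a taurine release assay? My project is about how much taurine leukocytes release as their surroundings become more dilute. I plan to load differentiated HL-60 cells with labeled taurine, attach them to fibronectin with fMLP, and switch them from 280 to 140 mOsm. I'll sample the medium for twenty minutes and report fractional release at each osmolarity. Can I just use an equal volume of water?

A hasty write-up would go wrong by calling this "release caused by increased membrane tension." In attached, stimulated HL-60 cells, 140 mOsm gives no detectable rise in tether force and leaves polarity in place, while 70 mOsm raises force and abolishes polarity. Experience differs from lab to lab, so people making a tension claim need to measure force across doses in their own cells.

Your question, though, is how much taurine comes out at a given osmolarity. That is the variable you set directly and the one you will report. Your result answers the question whether tension rises or stays flat, so you have no need to pull tethers or move to a harsher dose.

So yes, add an equal volume of water, with enough fMLP to keep its concentration unchanged. Give the control wells the same volume of isotonic solution. Account for the added volume and the withdrawn samples, divide cumulative released label by total label, and plot the time courses for 280 and 140 mOsm.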